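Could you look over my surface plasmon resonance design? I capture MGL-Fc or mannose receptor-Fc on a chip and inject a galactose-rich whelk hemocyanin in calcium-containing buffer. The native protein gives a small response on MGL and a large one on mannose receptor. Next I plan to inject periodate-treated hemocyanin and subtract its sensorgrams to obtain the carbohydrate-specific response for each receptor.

Each response arises from protein mass retained through whatever ligands the receptor can reach. Periodate destroys some ligands but spares residues without vicinal diols, such as 3-substituted galactose, and may improve access to them. I would therefore expect less binding to mannose receptor and more to MGL. Your subtraction could give a negative MGL curve. Unmasking remains a hypothesis, and your oxidation conditions may behave differently.

1. Reference against an irrelevant Fc surface and buffer injections, and treat oxidized hemocyanin as a separate analyte.
2. Inject native, mock-treated, and PNGase F-treated samples alongside a periodate series, at matched mass concentrations. Digestion also leaves some glycans and may not alter MGL binding.
3. Check particle size, since oxidation can crosslink subunits and digestion can separate them, changing both mass and avidity.
4. If MGL binding rises, reduce residual aldehydes and retest, then inject with GalNAc and separately with EDTA. Also pass an oxidized nonbinding glycoprotein over MGL.

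A selective gain that both inhibitors suppress supports recognition of surviving sugars.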